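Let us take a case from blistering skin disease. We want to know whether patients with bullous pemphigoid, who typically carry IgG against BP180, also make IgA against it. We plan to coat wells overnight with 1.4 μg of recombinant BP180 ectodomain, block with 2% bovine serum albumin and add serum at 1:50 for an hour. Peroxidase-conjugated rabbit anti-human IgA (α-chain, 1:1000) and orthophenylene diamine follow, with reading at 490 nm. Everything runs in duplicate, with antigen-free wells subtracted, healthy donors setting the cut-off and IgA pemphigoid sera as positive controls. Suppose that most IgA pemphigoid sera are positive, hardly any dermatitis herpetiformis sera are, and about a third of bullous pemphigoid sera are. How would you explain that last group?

The question is whether abundant anti-BP180 IgG could imitate or hide an IgA signal. Roughly, a 100 μL well at 1:50 receives 20 μg of total IgG and 4 μg of IgA. Only about 0.1–0.3 μg of the coating antigen will adsorb, or 1–2 pmol of chains. Specific IgG at a plausible 10–100 μg/mL of serum supplies about 0.1–1 pmol. Strong sera could therefore occupy much of the dominant NC16A region within the hour. Such competition would lower the IgA reading, however, so it could hide weak positives but could not create this group.

Conjugate cross-reaction with bound IgG acts in the opposite direction, and neither antigen-free wells nor healthy sera would reveal it. If 50 ng of IgG stays bound, a rough cross-reactivity of 0.1% mimics 0.05 ng of IgA, against the nanogram or so likely to give a clear signal. Cross-reactivity would need to approach a percent or more, which is unlikely for a properly α-chain-specific reagent.

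IgA rheumatoid factor could also attach to the bound IgG. It occurs in some elderly people, but would have to be present at substantial levels in a third of these patients, far above the expected frequency. It might explain an occasional serum.

The likeliest explanation is that about a third of bullous pemphigoid patients really make IgA against BP180 alongside their IgG. B cells responding to one autoantigen can switch to either class, and bullous and IgA pemphigoid form an overlapping spectrum in which the dominant isotype helps shape the disease. The largely negative dermatitis herpetiformis sera argue against nonspecific binding in IgA-mediated skin disease. These positives neither require reclassification nor prove that the IgA is pathogenic. Retesting after IgG depletion would confirm them and might uncover a few more.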